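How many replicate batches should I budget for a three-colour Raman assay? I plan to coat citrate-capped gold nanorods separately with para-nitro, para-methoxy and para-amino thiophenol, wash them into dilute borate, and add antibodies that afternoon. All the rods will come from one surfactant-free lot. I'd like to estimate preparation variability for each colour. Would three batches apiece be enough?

Lot-to-lot differences in rod shape would normally come first, but your single lot removes them. What your count takes for granted is that all three surface treatments leave a usable suspension. Swapping out a charged capping layer can let particles stick together, and a coating that does so will do it in every replicate.

Your thiols replace citrate, so two colours may give erratic remnants, whose scatter you'd record as preparation variability.

I say two because on citrate gold spheres, methoxy and amino cause aggregation while nitro doesn't. Electron withdrawal, ranked by Hammett σp, predicts how much negative charge survives, and hydrophilicity doesn't. Increased binding as thiolate is probably why. Rods may have a different threshold, so run a pilot before budgeting.

Shortlist nitro (0.78), cyano (0.66) and trifluoromethyl (0.54). Coat one aliquot with each, starting near 4 µM, then spin and resuspend beside uncoated rods. A sound batch should retain the height and width of the control's longitudinal plasmon band. Next record single-tag spectra, watching for overlap between trifluoromethyl and nitro. Three fresh batches each will give a rough first estimate, once the reporters have passed both checks.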